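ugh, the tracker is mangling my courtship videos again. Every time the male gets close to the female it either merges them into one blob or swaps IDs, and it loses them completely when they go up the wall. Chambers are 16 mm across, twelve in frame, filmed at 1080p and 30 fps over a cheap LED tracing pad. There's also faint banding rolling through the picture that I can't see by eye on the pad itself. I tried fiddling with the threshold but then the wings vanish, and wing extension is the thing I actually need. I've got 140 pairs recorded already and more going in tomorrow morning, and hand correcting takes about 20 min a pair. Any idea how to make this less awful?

I'd switch to a pose tracker such as SLEAP, which will probably rescue most of your 140 pairs. One threshold can't both separate touching bodies and keep translucent wings.

Crop each chamber into its own video and label the head, thorax, abdomen tip and both wing tips in about 200 frames across recordings, favouring contact, wing extension and wall climbing. Train with the banding included, correct the worst predictions, retrain and limit tracking to two flies. Then review only the close encounters, using the female's larger size to catch swaps. Start by calling extension at a wing angle above about 45 degrees, and check that against five to ten pairs scored by hand across your genotypes. If you only need a wing extension index, score unilateral extension by either fly. It's nearly all the male's, so swaps hardly matter. Exclude frames with hidden wings and check that the lost fraction is similar between groups. Without a GPU, try Caltech FlyTracker, which segments bodies and wings separately.

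The banding is almost certainly the pad's dimmer flickering against your rolling shutter. For tomorrow, run it at full brightness from a decent power supply. If bands persist, try a 1/100 s exposure on 50 Hz mains or 1/120 s on 60 Hz, and failing that, borrow an undimmed DC light. Lock focus, gain and exposure with the background just below saturation, since overexposure erases wings.

Tonight, coat the walls with Fluon and any glass lids with Sigmacote, and let both dry and air thoroughly. Longer term, chambers with sloping sides and about 3.5 mm of headroom largely stop the climbing. Fill the frame too, or film six chambers at a time, because your flies are probably only 40 to 50 pixels long.

Before the real pairs go in, record two minutes with spare flies and check that the bands are gone and you can see both wing tips on paused frames.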